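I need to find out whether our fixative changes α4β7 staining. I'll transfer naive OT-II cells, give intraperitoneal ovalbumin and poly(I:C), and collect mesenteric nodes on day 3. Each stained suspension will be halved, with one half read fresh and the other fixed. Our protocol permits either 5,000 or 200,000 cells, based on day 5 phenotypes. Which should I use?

A late equivalence is being applied to an earlier harvest, which gives me pause, because short-lived differences escape late checks. Indeed, large OT-II transfers increase the α4β7+ fraction on day 3 and leave no sign of it by day 5. That would mislead me if I took the early percentage to represent rare precursors, or compared mice given different doses.

But my comparison lies within one suspension. Whatever transfer size did in the mouse, both halves inherit it equally, so it cannot create a difference between fresh and fixed cells.

What I need is enough donor events in each tube. I'll transfer 200,000 cells, harvest on day 3, and compare staining intensity and percentage within each pair, without a low-dose group.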